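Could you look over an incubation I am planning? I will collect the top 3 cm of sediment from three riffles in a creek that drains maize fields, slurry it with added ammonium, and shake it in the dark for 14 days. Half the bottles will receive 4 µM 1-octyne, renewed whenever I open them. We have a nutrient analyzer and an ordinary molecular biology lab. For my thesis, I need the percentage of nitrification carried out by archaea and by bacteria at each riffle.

The most important addition is a measurement of bacterial growth inside the octyne bottles. In shallow stream slurries like yours, ammonia-oxidizing bacteria keep multiplying at that dose and substantial nitrate forms, even with renewal. Crediting all of it to archaea would inflate their percentage.

1. For each riffle, prepare replicate bottles of four treatments: ammonium alone, ammonium with 4 µM octyne, ammonium with 6 µM acetylene, and no added ammonium. If acetylene stops nitrate production, you can set aside heterotrophic nitrification.

2. Freeze sediment from every treatment on days 0 and 14. Use qPCR to count bacterial and archaeal copies of amoA, the marker gene for ammonia oxidation.

3. Follow nitrate and nitrite, and calculate rates from their sum. Ammonium loss can understate the rate by up to about threefold.

4. Divide the octyne rate by the ammonium-only rate. This ratio is an upper bound on the archaeal share, because it includes whatever the bacteria are still doing. High archaeal gene counts cannot turn it into an estimate, since abundance does not show activity.

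5. Compare the rise in bacterial amoA with and without octyne, and let that settle what goes in the thesis for each riffle.

If the bacteria multiply only without octyne, subtract as usual, taking the octyne rate as archaeal and the difference as bacterial, with complete ammonia oxidizers (comammox) left unresolved. If they multiply in neither treatment, the comparison tells you nothing, so run a longer incubation.

If they multiply under octyne while nitrate forms, which is what you should expect, inhibition is incomplete. A dose series is the first thing to try, though more octyne has not been shown to stop the bacteria while sparing the archaea. For those riffles, head the column "octyne-resistant nitrification" and enter the ratio there.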